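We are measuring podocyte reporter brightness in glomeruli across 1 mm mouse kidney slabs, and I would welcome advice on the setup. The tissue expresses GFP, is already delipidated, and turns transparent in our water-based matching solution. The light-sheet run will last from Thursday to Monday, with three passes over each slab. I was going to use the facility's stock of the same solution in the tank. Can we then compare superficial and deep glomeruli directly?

First get 1% (w/w) EDTP, also called Quadrol, into both the tissue and the tank. Repeated passes bleach GFP, and it also weakens while standing at room temperature, so glomeruli recorded on Monday could seem to express less. EDTP slows the decline, but unsupplemented facility stock would wash it away.

Stir 1 g into every 99 g of solution and recheck the refractive index and pH. Keep the slabs in it at 25 °C, protected from light, renewing it daily until they are clear. If you embed them, make 2% agarose in this mixture and chill it to 4 °C.

The benefit over days is not well quantified, so try your schedule on adjacent spare slices with EDTP, without it, and without it at matching pH. Divide ending by starting background-subtracted brightness, starting only once they have equilibrated. Include areas viewed just at those two times to reveal storage loss, and watch for size changes.

Some loss will remain. Use gentle illumination, and rescan Thursday's first tile on Monday before trusting the comparison.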